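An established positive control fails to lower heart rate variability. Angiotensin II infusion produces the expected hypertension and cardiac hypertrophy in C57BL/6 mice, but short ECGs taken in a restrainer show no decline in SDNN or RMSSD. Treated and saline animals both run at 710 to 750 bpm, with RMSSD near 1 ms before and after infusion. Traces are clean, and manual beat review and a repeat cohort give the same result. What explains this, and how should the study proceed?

The likeliest explanation is a floor effect from restraint stress, to which C57BL/6 mice seem particularly prone. At 710 to 750 bpm, vagal modulation is almost fully withdrawn, and an RMSSD of 1 ms before treatment leaves angiotensin II nothing to lower. Undisturbed mice usually rest around 500 to 600 bpm with RMSSD of several milliseconds. The hypertension and hypertrophy show that the infusion worked, so another identical cohort won't help.

Two other things could contribute. Cold raises heart rate, so check the room and restrainer temperature. Sampling at 1 kHz adds timing noise approaching your measured RMSSD, so use at least 2 kHz, preferably 4.

The quickest check is to give a few saline mice atropine at about 1 mg/kg intraperitoneally. Little change in rate or RMSSD shows that your setup leaves almost no vagal signal to measure, though a fall doesn't rule out a floor effect.

I would then move to telemetry:

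- Implant transmitters and allow 10 to 14 days for recovery.
- Record for 24 to 48 hours before pump placement, then weekly, avoiding the two days after cage changes and any tail cuff sessions.
- Average multiple quiet segments from the same circadian phase, selected blind by preset rules.
- Compare log RMSSD between groups with baseline as a covariate. Report SDNN and heart rate too, since variability depends strongly on rate.
- Record a few of the same mice in the restrainer. A collapse in RMSSD would directly confirm the cause.

If you can change strain, C57BL/6 × 129 F1 hybrids such as B6129SF1/J may retain severalfold more variability under restraint. This varies between labs and may not carry over to angiotensin II, so first compare baselines in your restrainer and pilot the positive control.

If neither is possible, try an unrestrained footpad electrode platform in a warm, quiet room, with five to seven days of habituation and 10 to 15 minutes of settling. Proceed only when baseline rates are reproducibly below about 650 bpm, RMSSD is several milliseconds and atropine clearly lowers it. Avoid anaesthesia as a workaround, because it alters autonomic tone itself.

Treat the existing HRV results, including any experimental groups recorded this way, as uninformative about resting autonomic function. The pressure and hypertrophy data remain usable.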